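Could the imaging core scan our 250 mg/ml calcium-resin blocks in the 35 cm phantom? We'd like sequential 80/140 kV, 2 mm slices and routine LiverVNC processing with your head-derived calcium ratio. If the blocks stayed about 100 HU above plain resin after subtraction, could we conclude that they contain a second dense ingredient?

That inference trusts a calibration outside the class it came from, and such calibrations keep reporting what their original subjects would do. In young rats, for instance, adult landmarks place the reversal of slow brain waves too shallow, because different currents dominate.

Our routine includes a size correction made for iodine. It raises calcium's dual-energy ratio too far, so calcium alone could produce your apparent extra ingredient. Expect concentrations about a fifth low as well.

The error depends on technique. Ratios rise with size in sequential scans but fall in split-filter scans, whose abdominal results can saturate in either direction. Please send several pure calcium standards so that we can measure the trend at 20 and 35 cm. We'll disable the iodine correction and use the 35 cm ratio. Only brightness that persists when the standards match plain resin would support your conclusion.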